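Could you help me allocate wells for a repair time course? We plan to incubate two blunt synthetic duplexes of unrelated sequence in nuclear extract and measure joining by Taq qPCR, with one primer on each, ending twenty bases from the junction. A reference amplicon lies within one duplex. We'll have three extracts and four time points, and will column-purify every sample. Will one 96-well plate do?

Extract inhibiting the PCR is the usual fear, but your purification deals with that.

I looked harder at the primers, which stand back from the damage and rely on it to stop copying. If an enzyme sometimes passes such an obstacle, it makes clean copies that amplify and count as repair. With thymine glycol, this makes untouched DNA look roughly 6% repaired, which is why that assay benefits from a primer ending one base past the lesion.

Reading through, however, requires a continuous template. Your unrepaired material is two separate molecules, with no shared sequence through which one could prime on the other. Taq simply runs off the end.

Keep your primers. Twelve samples with two amplicons in triplicate take 72 wells. Unincubated fragments, a joined standard and water, treated likewise, take another 18. Run all 90 on one plate.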